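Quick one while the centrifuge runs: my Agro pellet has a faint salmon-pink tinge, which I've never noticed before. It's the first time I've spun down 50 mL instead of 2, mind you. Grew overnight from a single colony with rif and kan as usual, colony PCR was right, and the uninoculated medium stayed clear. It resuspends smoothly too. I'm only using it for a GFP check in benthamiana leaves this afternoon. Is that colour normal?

Yes, that's normal. Agrobacterium pellets are often beige to faintly salmon pink, and the colour is much easier to see with 50 mL of cells than with 2 mL. Rifampicin can add a little orange too. With a single colony, the right PCR result, a clear blank and smooth resuspension, there's no reason to regrow it, so go ahead this afternoon.

For the GFP check, these are the usual settings:

- Drain the pellet well and resuspend it in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. One wash in the same buffer helps remove leftover medium and antibiotics.
- Adjust to an OD600 of about 0.3 to 0.5. You'll have far more cells than you need, so measure a dilution and make up only 5 to 10 mL, which is plenty for several leaves.
- Leave the suspension at room temperature for two to three hours if you can, although one hour is usually enough for a simple check.
- Use young, well-expanded leaves on plants four to five weeks old, infiltrating the underside with a needleless 1 mL syringe. If the liquid won't go in easily, make a tiny nick with a needle and press over that.
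- Include a patch with empty vector, or just buffer, because wounded tissue autofluoresces. If you have a p19 strain ready, mixing it in at a final OD600 of about 0.1 to 0.2 will boost the signal.

Outline the patches with a marker while they're still dark and wet, as they disappear within an hour or so. Look for GFP after two to three days, a little away from the syringe mark.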